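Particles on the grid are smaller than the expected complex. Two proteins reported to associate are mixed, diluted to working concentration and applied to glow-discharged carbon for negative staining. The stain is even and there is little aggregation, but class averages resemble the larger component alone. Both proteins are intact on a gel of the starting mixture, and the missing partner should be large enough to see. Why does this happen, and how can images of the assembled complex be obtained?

The complex most likely dissociates on dilution, since negative staining uses tens of nanomolar protein, often below the Kd. Acidic stain and the carbon surface can also disrupt it, or a flexible partner may average away.

1. Run the concentrated mixture on size exclusion. If nothing coelutes, check binding by another method and revisit salt, cofactors and modifications. Salt screens oppositely charged patches, so such pairs may need as little as 5 mM NaCl. Low salt also promotes nonspecific sticking, so confirm binding without a column.
2. Mix at 5 to 10 µM with a twofold excess of the smaller partner, dilute immediately before application, and stain within seconds.
3. If that fails, crosslink before dilution with about 0.05% glutaraldehyde for 10 minutes in HEPES, quench with Tris and repurify. GraFix is a good fallback.

Inspect raw particles too, because extra density in varying positions indicates flexibility and calls for more classes. For a very weak complex, cryo-EM allows micromolar concentrations.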